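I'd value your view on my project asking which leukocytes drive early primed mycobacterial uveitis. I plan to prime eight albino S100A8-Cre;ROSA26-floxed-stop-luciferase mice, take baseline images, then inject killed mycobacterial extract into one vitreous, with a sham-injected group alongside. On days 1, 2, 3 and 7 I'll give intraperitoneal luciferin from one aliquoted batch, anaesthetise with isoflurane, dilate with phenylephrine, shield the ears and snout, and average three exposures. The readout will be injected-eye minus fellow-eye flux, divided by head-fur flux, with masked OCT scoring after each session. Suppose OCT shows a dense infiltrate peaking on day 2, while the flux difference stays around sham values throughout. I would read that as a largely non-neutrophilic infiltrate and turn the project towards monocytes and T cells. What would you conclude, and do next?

Suppose we travel with a neutrophil into this eye. Cre has already removed the stop cassette, so the cell keeps its reporter even if S100A8 expression falls. To emit light, though, it also needs luciferin, oxygen and ATP. It leaves a well-supplied vessel for the vitreous, which has no circulation and little oxygen, and joins a crowd of cells consuming what remains. Mycobacterial material provokes a respiratory burst, using still more. Within roughly hours to a day or two, it may be dying and losing ATP, while still scattering light on OCT.

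Now we inject luciferin into the abdomen. It reaches skin readily, but must cross the ocular barriers and diffuse through fluid or gel to find our cell before the exposures end. Inflammation makes those barriers leakier, which helps, but we have not established that enough arrives in time. An eye full of neutrophils could therefore stay dim, and nothing in the plan shows that neutrophils in this compartment would be detected.

The optical worries are less persuasive. Albino eyes and dilated pupils favour light escape, shielding limits stray signal, and one luciferin batch limits variation between sessions. Priming could raise the head-fur signal and shrink the ratio, but would not by itself erase a strong difference between eyes. The sham group accounts for needle injury, although it cannot demonstrate sensitivity. Likewise, OCT confirms an infiltrate without identifying its cells, and neither measurement gives positive evidence for monocytes or T cells.

I would conclude that the eye is inflamed and the cell types remain unresolved. I am confident that a false negative is a serious risk, especially since neutrophils are plausible this early, though unsure which limitation would dominate. Before redirecting the project, I would add one check, collecting injected and sham eyes on day 2 for histology with Ly6G, monocyte and T-cell staining. Sections can reveal even dying neutrophils in the vitreous, and that result should decide our direction.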